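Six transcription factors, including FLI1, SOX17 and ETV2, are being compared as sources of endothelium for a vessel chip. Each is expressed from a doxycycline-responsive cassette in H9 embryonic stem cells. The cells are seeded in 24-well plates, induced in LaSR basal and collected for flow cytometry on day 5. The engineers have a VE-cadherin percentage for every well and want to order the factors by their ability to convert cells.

Write a well's positive fraction as p(f, m, h), where f is the factor, m the base medium and h the handling. The engineers want each factor's best attainable p, but have measured it at one m and one h. That gives only a lower bound.

Lower bounds would preserve the order if all factors fell equally short. They do not. ETV2 can convert about three times as well in plain DMEM/F12 as in LaSR basal. SOX17 can improve roughly tenfold through replating, without extra induction or growth factors. Hence m and h must vary for every f before anything is fine-tuned.

1. Start induction at about 10% confluence, with near-confluent wells for comparison.
2. Vary m across LaSR basal, mTeSR and plain, insulin-free DMEM/F12, fixing added growth factors and maintenance medium.
3. Vary h within each medium. Keep undisturbed wells and uninduced controls. Dissociate the others with Accutase on day 2 and plate about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and doxycycline. Bracket that density under identical conditions. Support comes chiefly from one SOX17 line and the mechanism is unresolved, so let these wells decide.
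4. Compare three, four and five days of induction, expecting modest gains. Titrate doxycycline, including 500 ng/mL and above.
5. Supply missing CD31 with 25 ng/mL FGF2 from day 2. This works for replated SOX17 cells but is no proven substitute for passaging.
6. Compare prior maintenance in E8 and TeSR.

Because markers diverge, estimate p separately for VE-cadherin, CD34 and CD31. Because a fraction can rise through cell loss, also calculate:

Yield per starting cell = (p × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells).

The replated fraction is 1 for undisturbed wells. Now rank, and confirm leaders in another line, testing acetylated LDL uptake, tube formation and TNF-α-induced ICAM1. An expressed factor that remains low throughout can be set aside.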